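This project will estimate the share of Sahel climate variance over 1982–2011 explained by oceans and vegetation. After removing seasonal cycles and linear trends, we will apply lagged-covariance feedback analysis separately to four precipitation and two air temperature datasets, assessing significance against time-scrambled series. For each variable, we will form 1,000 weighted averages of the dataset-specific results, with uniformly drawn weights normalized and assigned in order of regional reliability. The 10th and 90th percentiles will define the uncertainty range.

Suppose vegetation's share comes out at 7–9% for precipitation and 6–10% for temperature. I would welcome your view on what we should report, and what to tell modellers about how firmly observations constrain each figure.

The percentiles describe how an average moves when its weights change. Every draw reuses the same results, and ordering the weights by reliability restricts the movement further. With two datasets, the favoured weight has 10th and 90th percentiles of about 0.53 and 0.91, so the range spans only about 38% of the gap between them. A temperature range of 6–10% therefore implies individual estimates roughly ten percentage points apart.

The two variables also undergo different amounts of averaging. Four datasets give a steadier blend than two with comparable scatter, and two give a very poor indication of that scatter. This could account for a good part of the twofold difference in width, so precipitation cannot be called better constrained.

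Finally, shared errors neither cancel nor appear in the range. The products cover the same thirty years, draw on overlapping stations and are analysed with the same vegetation record and method. Because vegetation has short memory, sampling error in its lagged feedback could plausibly be several percentage points, exceeding either half-width. Time scrambling tests against no feedback, but does not add this uncertainty to the interval.

The report should give about 8% for each variable, with every dataset's own estimate and significance, and label 7–9% and 6–10% as sensitivity to weighting only. Confidence intervals require rerunning the whole analysis on resampled blocks of years, using the same blocks across datasets. Modellers should be told that both figures are considerably less certain than these ranges suggest, and that a model falling outside them is not thereby inconsistent with observations.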